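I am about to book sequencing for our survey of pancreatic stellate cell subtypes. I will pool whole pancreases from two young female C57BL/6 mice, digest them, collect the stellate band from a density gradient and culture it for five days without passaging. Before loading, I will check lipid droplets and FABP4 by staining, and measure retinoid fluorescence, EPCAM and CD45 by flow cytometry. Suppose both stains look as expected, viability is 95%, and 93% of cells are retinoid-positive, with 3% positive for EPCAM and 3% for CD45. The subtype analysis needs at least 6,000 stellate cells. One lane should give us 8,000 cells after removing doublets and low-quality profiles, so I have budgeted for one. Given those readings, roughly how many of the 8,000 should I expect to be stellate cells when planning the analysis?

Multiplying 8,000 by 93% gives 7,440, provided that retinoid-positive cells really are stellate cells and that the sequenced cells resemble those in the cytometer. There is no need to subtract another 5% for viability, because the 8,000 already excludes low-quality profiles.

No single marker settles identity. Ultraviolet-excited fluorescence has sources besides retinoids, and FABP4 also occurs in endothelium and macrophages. Agreement among the markers helps only if no other cell passes them all, and one has been found experimentally to do so in mouse stellate isolates. The mesothelium covering the pancreas can co-purify on the gradient, express Fabp4 and apparently register as retinoid-positive, while escaping EPCAM and CD45. How much of your 93% could it account for? No calculation from your readings will say. Cultures that look this clean can be around one-third mesothelial and only half stellate, though those shares are poorly established and may vary between preparations.

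For planning, I would allow for only about 4,000 stellate cells among the 8,000, so one unsorted lane risks missing your target. Before confirming the booking, stain a day-five aliquot for the fibroblast marker SCA1 and the mesothelial marker GPM6A. If mesothelium is appreciable, sort cells that are retinoid-positive and SCA1-positive but negative for F4/80, CD45 and CD31, and repeat the stain afterwards. A sorted population that is at least 90% SCA1-positive fibroblasts would give about 7,200 useful profiles, and your single lane would then be enough.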